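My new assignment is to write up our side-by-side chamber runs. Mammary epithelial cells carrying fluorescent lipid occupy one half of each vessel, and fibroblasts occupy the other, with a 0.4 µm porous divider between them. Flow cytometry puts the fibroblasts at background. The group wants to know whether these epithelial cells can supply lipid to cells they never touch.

I can't answer yet, because the divider might stop budded droplets and big vesicles too. Alongside the next run, I'll bypass it with day-old, dye-free medium from equally many washed, labeled donors. Five minutes at 300 × g should remove cells, which I'll verify. Fibroblasts then get it unfiltered and unfrozen, floating fat included. If they internalize label beyond a last-wash control, touching isn't required. Disagreement with the chambers would only suggest a large carrier, an idea still thinly supported, so I'll also test a portion filtered at 0.4 µm.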